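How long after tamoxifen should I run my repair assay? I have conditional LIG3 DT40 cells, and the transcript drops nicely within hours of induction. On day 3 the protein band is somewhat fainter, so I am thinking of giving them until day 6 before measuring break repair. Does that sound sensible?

Day 6 is probably too late, since apoptosis starts near day 4. The band can stay visible long after ligation activity has collapsed, which happens by days 2 to 3. Choose your day with an enzyme assay.

Collect induced and untreated cells each day through day 5, including day 3.5, and track apoptosis. Freeze and thaw them three times in hypotonic buffer, extract with 500 mM KCl, clarify, and dialyze. Give 0.5 to 2 µg of extract an hour at 25°C with 50 ng of sticky-ended linear plasmid in buffer containing ATP and magnesium. Deproteinize, run a gel, and divide joined DNA by joined plus unjoined DNA. Diluted untreated extract provides your scale.

You can skip immunoprecipitation because LIG3 dominates this reaction, although LIG1 and LIG4 can keep repair going inside cells. Do your experiment once joining has bottomed out and before death increases, usually on days 3 and 3.5, even with a visible band. Not every lab sees the same pattern, so confirm it with your clone and antibody.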